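Plating a homogenised lymph node is meant to show whether bacteria have entered its immune tissue. From my reading, it also collects those lodged in the capsule and attached vessels, so entry is overstated unless sections establish their location.

Photosystem spectra go wrong similarly. Loose carotenoid accompanies the purified complex in varying amounts, and can pass for a mutation's effect on built-in pigment until a further gradient strips it off. Each method treats company as membership.

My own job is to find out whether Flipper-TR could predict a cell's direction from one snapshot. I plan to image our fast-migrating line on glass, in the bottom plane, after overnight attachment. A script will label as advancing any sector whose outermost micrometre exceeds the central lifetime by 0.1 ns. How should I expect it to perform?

I too am assuming that a sample holds only the compartment I named, when anything inseparable from it will contribute. My node tissue, or photosystem, is the adhered membrane. My capsule, or loose pigment, is probably the free membrane that rises at the cell's outline. On glass, adhered membrane happens to read about 0.25 ns shorter. I expect many still and retracting sectors to be labelled as advancing.

They all carry a 1–2 µm high-lifetime rim that survives actin arrest. I can't purify it away, so I'll have the script skip the outer 2 µm and fit the slope out to about 10 µm. Advancing sectors should decline roughly linearly, and retracting ones should be low and flat. I'll set the slope threshold against actin-arrested cells of matching shape, then test the labels against movies.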